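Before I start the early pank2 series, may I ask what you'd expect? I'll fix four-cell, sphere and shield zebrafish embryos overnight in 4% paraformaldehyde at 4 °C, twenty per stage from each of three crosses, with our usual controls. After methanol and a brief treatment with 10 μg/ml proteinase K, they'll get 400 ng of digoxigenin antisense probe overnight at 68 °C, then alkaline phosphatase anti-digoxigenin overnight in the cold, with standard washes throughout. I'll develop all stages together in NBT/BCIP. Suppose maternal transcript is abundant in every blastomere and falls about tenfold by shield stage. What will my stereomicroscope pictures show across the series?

You should see strong, even purple staining in the early embryos, fading to a much paler stain by shield. At four cells, all four blastomeres will be dark, sitting on a largely unstained yolk. At sphere, expect a uniformly stained cap of cells, probably intermediate in strength, depending on how early the decay starts. At shield, the blastoderm will cover about half the yolk and be faintly, diffusely coloured. The germ ring and shield may look a little darker because you are looking through more cells there.

With a pattern that uniform, I do ask myself whether stuck probe, stuck antibody or the embryo's own phosphatases could give the same picture. To mislead you, that background would have to rival an abundant transcript and also fall with age. But a night at 68 °C in hybridisation buffer essentially destroys endogenous phosphatase activity, and that stringency, with standard blocking and washes, leaves little stuck in embryos this young. An abundant target should also develop well before background builds up, and your usual controls, assuming they include a sense probe, would reveal any appreciable haze. I'd expect those to stay nearly white, and I'd read the purple as pank2.

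The fading should be easy to see because a tenfold drop is large and you are developing all the stages for the same time. It won't look like an exact tenfold difference, since NBT/BCIP saturates and the cells spread into a thinner sheet during epiboly, but the order should be consistent across embryos and across the three crosses.

Go ahead as planned. Stop the reaction when the four-cell embryos are a good deep purple, and photograph side and animal views with the same lighting and exposure throughout.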